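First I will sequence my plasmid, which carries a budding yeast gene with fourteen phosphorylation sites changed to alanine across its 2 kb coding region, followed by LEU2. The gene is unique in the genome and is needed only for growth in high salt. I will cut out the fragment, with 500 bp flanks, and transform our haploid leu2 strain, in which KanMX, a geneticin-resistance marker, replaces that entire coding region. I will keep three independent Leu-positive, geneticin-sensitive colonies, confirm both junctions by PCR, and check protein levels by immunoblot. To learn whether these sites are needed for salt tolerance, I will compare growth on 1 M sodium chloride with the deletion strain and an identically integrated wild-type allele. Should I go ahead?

With fourteen changes spread over 2 kb, the first thing to consider is whether recombination could bring in only some of them. The sites average about 150 bp apart, so a resident wild-type gene would offer plenty of room for crossovers between them. Here, however, KanMX has replaced the entire coding region, and the gene has no second copy. The matching sequence at the locus lies outside the coding region, so replacement carries all fourteen changes in together. Flanks of 500 bp are about ten times what yeast needs.

Could Leu-positive colonies arise some other way? The marker might repair the native leu2 allele, depending on which allele it is, or the fragment might land elsewhere. Both events would leave KanMX intact, so those colonies would remain geneticin-resistant and be discarded. Requiring sensitivity and both correct junctions leaves very little room for a wrong strain.

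New mutations are the next possibility. We are cutting the fragment from a sequenced plasmid, so there is no amplification step to add errors. Even allowing one mutation per billion bases per division, 2,000 bases over thirty divisions gives less than one chance in ten thousand. Transformation can occasionally cause changes elsewhere, but three independent colonies are very unlikely to share one. Because the gene is dispensable in ordinary medium, there is also little pressure to acquire suppressors before the salt test.

Finally, fourteen alanines might destabilize the protein, or the neighbouring LEU2 might alter expression. The immunoblot would reveal a substantial drop in abundance, and the identically integrated wild type shares both the marker position and the leucine status. That gives us a matched comparison, while the deletion shows what complete loss of function looks like on 1 M sodium chloride.

Yes, we should go ahead as planned. We can be confident that this construction will deliver the full mutant allele, and that the controls suit the question of whether these sites are needed for salt tolerance.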